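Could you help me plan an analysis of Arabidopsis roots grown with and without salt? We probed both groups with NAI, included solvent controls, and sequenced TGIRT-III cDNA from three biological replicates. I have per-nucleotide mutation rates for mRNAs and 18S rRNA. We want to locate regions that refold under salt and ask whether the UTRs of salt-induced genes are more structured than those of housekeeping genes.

Start by finding out how well your libraries report adenine. Its strong response in other SHAPE protocols may not carry over to NAI with TGIRT-III, where it can respond least. This matters most for your comparison of gene sets, because whichever has more A could appear more folded.

First, require 1,000 or more reads at a position in both the treated sample and its control, and subtract the control mutation rate from the treated rate.

Second, while the data are still unnormalized, draw cumulative curves of treated and control rates for every base, with and without salt. In each replicate, calculate mean increase at A divided by mean increase at C, G and U. A ratio consistently below one indicates a deficit. Expect no particular order among the other three.

Third, repeat the comparison using only nucleotides that are exposed and unpaired in the established 18S structure. If adenine trails there as well, suspect the assay.

Fourth, let 18S determine the remedy. Where adenine signal is small but still separates paired from unpaired sites, consider giving each base its own normalization. Where it fails to separate them, mark adenines as missing data during folding, as rescaling would inflate noise. Adopt a remedy only if agreement with the 18S structure improves.

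Finally, answer both questions at the level of regions. For refolding, take log2(salt reactivity / no-salt reactivity) at matched positions with positive values and smooth over 10 nucleotides. For the gene sets, compare 50-nucleotide windows both with and without adenines, since a window average retains any composition bias. A difference that vanishes without A is insufficient evidence of pairing.

Treat all this as a precaution. The corrections have not been validated, and the ranking is known from just one protocol, using first-strand buffer with betaine. Your own ratio is the guide to how large the gap is.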